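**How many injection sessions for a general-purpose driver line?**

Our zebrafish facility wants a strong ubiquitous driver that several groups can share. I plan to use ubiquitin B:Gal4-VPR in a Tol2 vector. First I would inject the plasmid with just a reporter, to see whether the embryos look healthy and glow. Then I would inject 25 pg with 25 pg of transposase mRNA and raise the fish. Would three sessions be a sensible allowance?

Your quick test would pass a construct that cannot deliver your line. Gal4-VPR plasmid causes no visible toxicity without transposase. Add the enzyme, and as little as 15 pg of this construct kills essentially all embryos by day five. The expressed protein is lethal, and repeated sessions fail to produce founders.

The essential change is to use QF-VPR. Most embryos tolerate VPR on the QF DNA-binding domain, and early reporter activation is much the same. I would proceed like this:

1. Clone ubiquitin B:QF-VPR, and tell your users that their effectors will need QUAS.
2. Inject 15 pg and 25 pg, each with 25 pg of transposase mRNA and a QUAS reporter. Keep away from very high doses, where QF-VPR also harms some embryos.
3. Run a frameshifted driver alongside to show how much loss comes from injecting.
4. Follow health and signal through day five. Raise a generous number of good larvae, because founders are obtainable but difficult.
5. Check every recovered line for brightness and for its effect on a real target. A thriving ubiquitous line can still be too weak for something like CasRx knockdown.
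6. If the lines disappoint, first try inducible or tissue-specific QF-VPR. Both heat-shock and heart-specific lines support knockdown.

Weakness might reflect selection for fish with few transgene copies, although insertion site and promoter strength are also candidates. I would move away from the copy-number idea if your lines with many copies proved just as dim as those with one. Large differences among single-copy lines would push me toward insertion site.

Spend your three sessions on QF-VPR, and distribute a line only after it passes a functional test.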